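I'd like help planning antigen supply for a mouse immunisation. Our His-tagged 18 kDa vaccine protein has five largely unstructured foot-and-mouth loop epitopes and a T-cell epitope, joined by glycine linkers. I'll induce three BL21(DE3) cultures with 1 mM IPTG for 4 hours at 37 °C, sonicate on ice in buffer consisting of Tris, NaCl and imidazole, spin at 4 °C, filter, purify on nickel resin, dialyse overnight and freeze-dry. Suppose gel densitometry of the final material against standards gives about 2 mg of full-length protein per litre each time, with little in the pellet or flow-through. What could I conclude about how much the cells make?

I'm measuring what survives purification, so what must hold for that to reflect synthesis? Native nickel purification works best for folded proteins, whose compact structure hides most cleavage sites. This string of loops and glycine linkers is exposed almost everywhere, and the buffer contains no protease inhibitors.

BL21 lacks Lon and OmpT, and cold helps, but sonication releases other proteases that keep working through spinning, filtering and loading. One cut removes a molecule from the full-length band, so losing half or more is plausible. The nearly empty pellet and flow-through don't reassure me, because small fragments can run off the gel or lose their tag. Nor do three matching yields, since identical handling gives similar losses. Dialysis and freeze-drying may cost some too, though probably less with a suitable membrane.

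I'd conclude that this process delivers about 2 mg per litre, which is only a lower bound on what the cells make, and they probably make appreciably more. To find out how much, I'd boil freshly harvested cells directly in SDS buffer and quantify the full-length band by anti-His blot against standards, alongside lysate held for the usual processing time. If there's a gap, I'd purify in urea or guanidine, or work quickly with EDTA-free inhibitors, before scaling up.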